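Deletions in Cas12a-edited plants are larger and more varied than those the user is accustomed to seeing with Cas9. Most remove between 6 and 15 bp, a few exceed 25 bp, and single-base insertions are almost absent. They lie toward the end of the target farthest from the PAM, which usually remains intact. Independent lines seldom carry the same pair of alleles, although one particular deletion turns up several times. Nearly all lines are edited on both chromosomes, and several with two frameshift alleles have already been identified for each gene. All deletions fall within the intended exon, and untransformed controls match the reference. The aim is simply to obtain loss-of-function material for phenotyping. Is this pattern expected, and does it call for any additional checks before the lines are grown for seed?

Yes, this is the normal Cas12a pattern, and you can grow the lines for seed without extra checks. The enzyme makes a staggered cut far from the PAM, which favours deletions of this size over single-base insertions. The recurring deletion most likely reflects repair at a short microhomology.

Take forward two or three independent lines per gene with two frameshift alleles, preferably with early stops and different mutations. Leave aside those with in-frame deletions, such as 6, 9, 12 or 15 bp, which may retain function.

When you routinely genotype the progeny, confirm that the alleles were inherited and choose plants without the transgene where possible. Many of these deletions resolve on 3 to 4% agarose with a 100 to 150 bp amplicon, which saves sequencing.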